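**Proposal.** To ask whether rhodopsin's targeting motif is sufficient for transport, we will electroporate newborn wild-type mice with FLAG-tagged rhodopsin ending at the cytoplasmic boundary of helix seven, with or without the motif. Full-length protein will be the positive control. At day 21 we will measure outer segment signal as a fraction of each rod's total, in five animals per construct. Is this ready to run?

**Review.** Patchy electroporation is the usual objection, but measuring each rod against its own total answers it.

My concern is that a single deletion is assumed to remove only one function. Parts often serve several, and the whole defect gets assigned to the one in mind. A mutation that stops influenza polymerase binding RNA caps also loosens its association with a host enzyme. That probably contributes to its faster movement, which falsely implicates cap binding.

Your cut removes the sorting region, but also the adjacent lysine, which probably stabilises helix seven in the membrane. Expect both truncations to stay in the endoplasmic reticulum (ER). You would conclude that the motif does nothing without the remaining tail.

Please add two constructs first, restoring that lysine with and without the motif. ER exit here depends on both, so the lysine alone would also mislead you. Partial rescue confined to the double addition would indicate that the junction was hiding the motif's activity. Include ER-resident and untargeted references to distinguish escape from specific targeting, and attribute nothing to the larger deleted region until all four truncations have been compared.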